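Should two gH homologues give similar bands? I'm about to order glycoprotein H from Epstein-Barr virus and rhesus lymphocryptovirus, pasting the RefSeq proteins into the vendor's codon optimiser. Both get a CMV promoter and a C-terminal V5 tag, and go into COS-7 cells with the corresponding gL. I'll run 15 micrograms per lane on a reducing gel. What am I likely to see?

Best answer: You've standardised everything around the proteins while taking their sequences on trust. An optimiser changes codons and preserves amino acids, including any that the original sequencing got wrong. A premature stop would probably have been noticed, but a brief error that stays in frame can sit in a database for years and still wreck expression.

In your pair, this affects the rhesus entry. Expect its band to be much fainter, and don't take that to mean that the natural protein is harder to make.

Relative to a long-read sequence from the same strain, RefSeq rhesus gH has three additional bases near codon 614, most likely an assembly error. They add one residue and change several, costing a cysteine and introducing a proline. Expression is severely reduced, possibly through misfolding, although that mechanism is untested and I can't give you a fold change. Most other genes in that genome show no significant discrepancy.

Get the resequenced gH, align it with the RefSeq version and a few homologues, and look at each difference yourself, since an identity score will hide this one. Paste the resequenced protein into the optimiser instead. Then load a dilution series starting from equal total protein and compare unsaturated bands, as the two species may still differ.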